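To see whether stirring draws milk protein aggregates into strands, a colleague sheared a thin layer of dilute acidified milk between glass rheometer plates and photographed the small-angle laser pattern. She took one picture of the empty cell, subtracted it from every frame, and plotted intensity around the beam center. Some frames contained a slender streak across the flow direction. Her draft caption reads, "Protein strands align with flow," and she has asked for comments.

The caption goes beyond what these images establish. Strands could give this streak, but so could the fixture or optical path, and crossing the polarizers would not rule that out. The main weakness is the single empty-cell picture. It samples one patch of glass, whereas rotation carries other patches through the beam. An instrumental streak could be missing from that picture and pass through the subtraction untouched.

I recommend repeating the work as follows, with most care given to the first two steps.

1. Remove the milk and restore the beam position, polarizer arrangement, exposure, and gain used for the measurement.

2. Photograph the empty cell at several lower plate angles, for example every 30° around a turn. Do likewise for the upper plate if possible. There is little evidence on how widespread this artifact is, and these pictures will show whether it affects this instrument.

3. If any contain streaks, clean the optics or find a clear plate position, then collect new blanks and sample images.

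4. Cover remaining artifacts with sectors sized from the blanks. Hold them fixed across compared frames, and omit their pixels from averages instead of setting them to zero.

5. Recalculate intensity against azimuth in one band of q = (4π/λ)sin(θ/2) beyond the beam stop. Here λ is the laser wavelength and θ = arctan(r/L), with r the distance from the beam center and L the sample-to-screen distance.

6. Quote angles only when all peaks are reproducibly identifiable, with opposite peaks about 180° apart and stable under small changes in mask width. Call hidden peaks unresolved.

7. Name the control, confirmed artifacts, and excluded sectors in the caption.

A streak that is absent from all blanks, survives cleaning and reloading, and tracks shear reproducibly should stay unmasked and would support elongated micron-scale structure. For now, the caption should say that its origin is undetermined.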